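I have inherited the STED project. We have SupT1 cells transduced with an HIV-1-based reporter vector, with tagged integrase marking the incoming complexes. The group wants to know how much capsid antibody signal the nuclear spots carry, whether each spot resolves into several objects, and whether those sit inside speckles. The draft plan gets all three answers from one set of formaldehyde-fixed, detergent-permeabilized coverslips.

First I must unmask the capsid with PF74 and methanol together. CPSF6 coats it in the nucleus, and finer resolution cannot recover an antibody that never bound. One treatment would do for HeLa-derived cells, but in SupT1 it would leave dim spots that I might mistake for uncoating.

I'll start with 15 µM PF74 on live cells for 2 hours at 37°C, keeping it present during attachment. Then come 15 minutes in 4% formaldehyde, a wash, 10 minutes in ice-cold methanol, PBS, blocking and antibody. My pilot needs untreated and singly treated coverslips too, and must show that the integrase label tolerates methanol.

One set of coverslips won't answer everything, though. PF74 can open capsids, expose their DNA and move complexes out of speckles. Position and clustering must therefore come from the integrase channel in drug-free cells, and any work on integrity or DNA exposure must also be drug-free.

I'll shorten the pulse as far as staining allows. Because labs disagree on whether the drug makes spots vanish, I'll count them per nucleus against a DMSO control.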